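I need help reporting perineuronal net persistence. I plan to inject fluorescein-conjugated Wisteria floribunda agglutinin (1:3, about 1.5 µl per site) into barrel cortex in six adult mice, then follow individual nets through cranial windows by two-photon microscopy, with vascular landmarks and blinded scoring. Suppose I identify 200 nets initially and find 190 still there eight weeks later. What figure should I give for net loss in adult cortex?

Ten missing nets out of 200 is 5%, so the question is whether the label protects nets or misreports their fate.

Bound lectin could conceivably block proteases. Assuming a stock near 2 mg/ml, you inject roughly 1 µg, or about 8 pmol. Spread over several cubic millimetres, that is around 1 to 2 µM, enough to occupy many binding sites locally. However, it binds particular sugars on the glycan chains, whereas matrix proteases cut core proteins. Unbound lectin should also clear within days, leaving newly secreted material uncoated for most of the 56 days. To conceal a true loss of 20%, this single pulse would have to prevent three quarters of all removals. That seems unlikely, particularly as mature nets are expected to be long-lived structures even while their components exchange.

The opposite risk is that the label runs out before the net does. Fluorescein bleaches, lectin dissociates, and windows cloud, with no fresh label to compensate. Eight weeks is ample for dimming, but finding 190 nets shows that enough signal survived. Fading can account for at most the ten missing ones, so it could lower the true loss from 5% towards zero without changing the conclusion of stability. Lectin released from a dismantled net should disperse or become punctate, so require the lattice outline when scoring survival. Relabelling at the end with a second colour would show whether the missing nets are really gone.

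I would report 5% apparent loss of initially labelled nets over eight weeks in adult barrel cortex, or 95% persistence. The rough 95% interval for loss is 2 to 9%, before allowing for clustering within mice. This supports largely stable nets at the depths you imaged. It does not measure molecular turnover or the formation of new nets, which your initial label would miss.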